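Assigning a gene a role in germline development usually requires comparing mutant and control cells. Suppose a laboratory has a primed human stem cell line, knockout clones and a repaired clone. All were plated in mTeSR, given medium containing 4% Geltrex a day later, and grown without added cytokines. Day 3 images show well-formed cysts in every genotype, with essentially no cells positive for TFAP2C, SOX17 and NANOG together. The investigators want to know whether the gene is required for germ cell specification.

A requirement can be tested only under conditions in which control cells acquire the fate. These cultures received matrix too late. An overlay at 24 hours yields epiblast-like or amniotic structures without germ cell-like cells even in normal lines, so the similarity between genotypes says nothing about the gene's role in specification.

Repeat the experiment on surfaces coated with 1% Geltrex, seeding 30,000 cells/cm² with 10 µM Y-27632. Two hours later, supply cold-mixed 4% Geltrex in mTeSR, retaining the inhibitor. Remove Y-27632 at 24 hours from seeding and continue daily overlays. Time each clone separately, since unequal delays could masquerade as a genetic effect.

On day 3, divide triple-positive cells by all cells. The parental line should reach a few percent before the mutants are interpreted. If it does not, verify the matrix concentration and compare overlays at 2, 12 and 24 hours, because the optimum is uncertain.

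A reproducible loss in knockouts that is reversed by repair supports a requirement. Stain for ISL1 too, because the gene might act through the amnion-like cells that induce germ cell fate.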